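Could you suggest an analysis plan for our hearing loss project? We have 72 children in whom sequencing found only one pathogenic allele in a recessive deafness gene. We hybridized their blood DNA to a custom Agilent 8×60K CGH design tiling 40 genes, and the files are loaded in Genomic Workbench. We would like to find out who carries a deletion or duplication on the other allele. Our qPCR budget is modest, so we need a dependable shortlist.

Build your shortlist on how far individual probes move. It is tempting to save qPCR by raising ADM-2 to 8, but its score rewards length. Broad, low artifacts would survive, and you might lose half your real alleles, particularly the short ones.

1. Check derivative log ratio spread. Up to 0.2 is good, and 0.3 or higher needs a new hybridization.
2. Set ADM-2 to 6, enable centralization and GC correction, and disable Fuzzy Zero.
3. Retain calls with two probes or more and an absolute mean log2 ratio over 0.3.
4. Most importantly, demand that at least one probe in three reaches −0.8 for deletions or +0.5 for duplications, close to a full copy's change. Three-probe calls need two.
5. With a second reader, view all profiles, particularly each child's suspect gene, even where nothing was called.
6. Confirm by qPCR before reporting, starting with the most convincing candidates.

Step 4 assumes non-mosaic variants and is only lightly validated. Run known single-exon carriers through it first, since whole-gene controls pass almost anything.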